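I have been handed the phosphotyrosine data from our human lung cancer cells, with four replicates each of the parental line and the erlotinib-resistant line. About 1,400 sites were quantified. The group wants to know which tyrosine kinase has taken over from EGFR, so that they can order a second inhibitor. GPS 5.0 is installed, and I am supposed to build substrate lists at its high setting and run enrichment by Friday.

To name one kinase, I need lists that differ. The high setting sounds safest, but GPS 5.0 tyrosine lists overlap more as the false-positive rate tightens from 15% to 4%, even between distant relatives. Several kinases could look active on the strength of the same sites. Their best scores may cluster on well-studied tyrosines, though that is unproven.

So I will score the reference proteome unfiltered, keep known phosphotyrosines, and cut at 15%, 9% and 4%. For each pair I need the Jaccard index, shared sites divided by sites in either list. At each cutoff I will count kinases reaching about 0.5 with any partner, and draw those pairs to see whether they cross families.

I also want kinases per site at 4%, grouped by how many databases list the site. A rise across adjacent groups, checked with Kolmogorov-Smirnov tests, would suggest study bias.

I expect to use 15%, but the least overlap with adequate coverage decides. Kinases that still overlap get reported together, and even a distinct hit needs testing at the bench.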